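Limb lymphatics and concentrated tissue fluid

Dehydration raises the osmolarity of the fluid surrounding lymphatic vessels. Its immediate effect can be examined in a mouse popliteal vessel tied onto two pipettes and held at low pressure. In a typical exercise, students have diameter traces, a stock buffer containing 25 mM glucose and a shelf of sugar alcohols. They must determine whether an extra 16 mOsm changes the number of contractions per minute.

Begin with the buffer. This much glucose can nearly halve popliteal contraction frequency through KATP channels, and almost abolish it at low pressure. Simply adding solute would test an already inhibited vessel. Compare the stock with about 5 mM glucose and adopt a concentration that preserves the rhythm, probably 15 mM or less.

Choose mannitol from the shelf. Sorbitol has an effect of its own in rat diaphragm, where fully substituting it for glucose roughly halves frequency. Whether mice share this sensitivity is uncertain.

Mannitol also has limits, being reliable in that rat tissue for around 20 minutes. Establish your own limit by exchanging some glucose for mannitol at fixed osmolarity and timing how long frequency matches that of glucose-only vessels. Keep glucose non-suppressive throughout.

Let fresh vessels settle in glucose-only buffer, since settling in mannitol spends the available time. Take 5 minutes of baseline in the mannitol control, then switch to an osmometer-checked solution with 16 mM more mannitol. Count every minute alongside unswitched controls. Popliteal vessels may show no slowing at all.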